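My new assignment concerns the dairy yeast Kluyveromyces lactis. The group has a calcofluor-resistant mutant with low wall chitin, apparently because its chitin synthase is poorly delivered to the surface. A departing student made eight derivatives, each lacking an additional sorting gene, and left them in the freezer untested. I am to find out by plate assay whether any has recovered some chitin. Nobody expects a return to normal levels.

Small gains are the target, so I should choose the medium before touching the dose. In Saccharomyces, YPD with 50 µg/mL calcofluor can conceal partial recovery, while 100 µg/mL can inhibit sorting mutants whose chitin never rose. Synthetic medium reportedly increases chitin, which may make weak recovery visible.

I will start with synthetic complete agar made up in 900 mL per liter. Once it is sterile and cooled, I add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation, then calcofluor to 50 µg/mL. Tenfold dilutions go on these and matching dye-free plates, beside wild type and the resistant parent, for two to three days at 30°C.

The support for this is slim and comes from another species, so I need a pilot checked against direct chitin measurements. Ideally, I will find the lowest dose that inhibits a derivative with modestly increased chitin while sparing one without. Any reproducible, dye-dependent inhibition relative to the parent makes a candidate, but I will report recovery only where measured chitin rises.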